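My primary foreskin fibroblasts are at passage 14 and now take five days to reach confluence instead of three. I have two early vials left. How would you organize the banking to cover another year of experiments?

I'd thaw one early vial to make a master bank and a working bank, and keep the other untouched, ideally in a separate nitrogen tank. Your passage 14 cells are probably approaching senescence, so don't bank them. First test them for mycoplasma and check whether the slowdown coincided with a new serum lot, since either problem could affect the fresh cells too.

Assuming the early vials are around passage 3, I would proceed as follows:

- Thaw into a T75, or a T25 if there are fewer than about 300,000 cells, using DMEM with 10% FBS. Change the medium the next day, and split 1:3 or 1:4 at 80 to 90% confluence.
- After two passages, freeze about ten master vials at 500,000 to one million cells each.
- Keep one flask growing for another two or three passages, then freeze 20 to 25 working vials. That covers a monthly thaw with plenty spare and takes roughly five to eight T175 flasks.
- Freeze in 10% DMSO with 20% or more FBS, cooling at about 1°C per minute. Transfer to nitrogen within a day or two, because viability declines with storage at minus 80°C.
- Test-thaw one vial from each bank to check recovery, doubling time and mycoplasma status.

Use each working vial for about four passages, starting its replacement a week or two before you retire it. Stop by passage 12, or sooner if doubling time lengthens by about a third or the cells become large and flat. Record cumulative population doublings, since passage numbers hide differences in split ratio, and reserve enough of one serum lot for the year.

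If your early vials are already around passage 8, skip the two tiers and freeze a single bank after two or three passages. If the first recovers poorly, order new low-passage cells and compare them in your main assay, as donors differ. Either way, repeat any key recent result with the younger cells.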